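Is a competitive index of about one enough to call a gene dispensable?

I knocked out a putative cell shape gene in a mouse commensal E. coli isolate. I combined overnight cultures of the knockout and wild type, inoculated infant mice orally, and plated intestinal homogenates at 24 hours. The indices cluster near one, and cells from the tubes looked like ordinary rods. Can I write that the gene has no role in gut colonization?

Not yet. Some shape mutants are ordinary rods only in stationary phase, and dosing them that way can make a severe defect look negligible. This rests on limited evidence, so test your strain. Image it during exponential growth, then run exponential and stationary competitions side by side, matching doses by plating. Compute CI = (mutant/wild type out)/(mutant/wild type in), using each mixture's own input, and compare log(CI) across arms. Until then, report your 24-hour value as coming from stationary-phase inocula, and state that exponential-phase inocula were not tested.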